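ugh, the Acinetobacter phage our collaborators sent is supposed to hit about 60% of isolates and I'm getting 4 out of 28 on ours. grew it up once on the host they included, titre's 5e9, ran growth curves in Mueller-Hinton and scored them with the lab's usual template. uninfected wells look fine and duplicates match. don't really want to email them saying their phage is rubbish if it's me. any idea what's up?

My best bet is that nobody's wrong and your isolates have different capsule types from theirs. Acinetobacter phages are often capsule specific, and 28 local isolates may represent only a few clones. Their 60% may also come from spot tests, which usually give more positives than growth curves.

I'd check in this order:

- Look at the raw curves. Resistant cells can take over within hours, so a template using endpoint OD or total area can miss real killing. If you see early dips, rescore the first six to eight hours. Less likely, a template that stops when the control plateaus could be missing late lysis, so if the curves drop after that, rescore the area over 0 to 24 hours.
- Spot tenfold dilutions on all 28, alongside their host. Plaques on extra isolates mean your liquid assay is missing hits, while clearing only at high concentration doesn't prove infection. Include any original stock, in case propagation changed something.
- Run their host in your assay. If killing is weak, try their medium or add 1 to 5 mM calcium and magnesium, and compare MOIs of 0.1, 1 and 10.

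If their host dies and you still get about four, it's probably real, and capsule typing is the next step. It's an easy email either way: "We're getting 4/28 in liquid culture. How did you score yours, and could you share the capsule types and a couple of sensitive isolates?"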